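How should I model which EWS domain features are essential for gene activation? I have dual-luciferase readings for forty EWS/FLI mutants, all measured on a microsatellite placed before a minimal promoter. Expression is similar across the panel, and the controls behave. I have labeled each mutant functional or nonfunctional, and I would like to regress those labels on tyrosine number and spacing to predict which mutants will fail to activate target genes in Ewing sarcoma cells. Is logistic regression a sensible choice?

Best answer: It may be, but fix the labels first. Yours record whether the repeat alone suffices. A mutant that scores near zero can match wild type on the native promoter and still activate some endogenous targets, so your model could declare dispensable features essential.

Run all forty on both your current design and roughly 1.6 kb of the NR0B1 promoter, including its start site, with the same repeat allele in each. Include wild type, empty vector and an EWS-domain deletion. For each reporter, calculate F as firefly/Renilla relative to empty vector, then calculate (F_mutant − 1)/(F_wild-type − 1). Let replicate variation in the deletion define failure.

Relabel mutants as active on both, context-dependent, or inactive on both, and never average the two scores. Use repeat-free versions to check that induction requires the microsatellite.

The native reporter can overstate function, so validate each class by depleting endogenous EWS/FLI, adding back mutant or wild type, and sequencing RNA. The discrepancy is documented for only one mutant and promoter, so your own panel must tell you how many labels change.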